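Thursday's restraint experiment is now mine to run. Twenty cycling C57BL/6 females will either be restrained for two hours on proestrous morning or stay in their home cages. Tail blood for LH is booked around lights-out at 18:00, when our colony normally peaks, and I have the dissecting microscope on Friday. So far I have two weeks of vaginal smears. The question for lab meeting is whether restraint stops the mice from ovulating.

What would justify writing "did not ovulate"? Flat evening LH and an empty ampulla would not be enough. Both observations assume the usual schedule, and a mouse that ovulated early could have oocytes well down the oviduct by Friday. Most of my effort therefore belongs with the animals that look negative at first glance.

I will collect between 10:00 and 11:00, which is 16 to 17 hours after the expected peak. Both oviducts need to come out intact, with the ovary and a stub of uterus attached. First I will make sure the controls have swollen ampullae holding cumulus-enclosed oocytes.

Working in buffered saline under the microscope, I will puncture swollen ampullae and count. Any unswollen or empty ampulla means teasing that oviduct open from end to end with fine needles. My sheet needs columns for number, position and damage, since a torn tube could have lost its contents.

Oocytes in the ampulla will count as roughly on schedule, and oocytes below it as apparently early. Only two fully searched, empty tubes earn "no ovulation detected by collection," and even that mouse might have ovulated later. I will save the ovaries to check for fresh corpora lutea in doubtful cases.

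LH gets its own score, with the cutoff at our proestrous morning mean plus three standard deviations, so I need morning samples too. Then I will tabulate surge against ovulation class. Friday's smears cannot break ties, because estradiol produces an estrous smear with or without ovulation.

I might find displaced oocytes in something like a tenth of the mice without a surge, but the evidence is slim and cohorts vary widely, so I need our own figure. If I find any, I will propose an earlier collection to confirm timing. Position alone will not let me claim an early surge.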